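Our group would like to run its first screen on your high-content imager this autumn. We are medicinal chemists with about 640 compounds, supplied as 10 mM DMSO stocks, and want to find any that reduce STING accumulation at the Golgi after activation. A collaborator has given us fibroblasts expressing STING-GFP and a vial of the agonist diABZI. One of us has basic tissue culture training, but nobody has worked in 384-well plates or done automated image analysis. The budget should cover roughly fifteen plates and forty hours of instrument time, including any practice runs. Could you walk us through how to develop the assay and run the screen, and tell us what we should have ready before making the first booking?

Plan a fixed-cell screen at 10 µM in duplicate, allowing five plates for development, four for screening, three for confirmation and three spare, at roughly two imaging hours each.

1. Before booking, have mycoplasma-tested cells, frozen backups, black imaging plates, a multichannel pipette, paraformaldehyde, Hoechst, and a GM130 antibody with far-red secondary to mark the Golgi. Practise dispensing with dye.

2. Try 1,000 to 3,000 cells per well in 40 µl. The next day, test 0.03 to 3 µM diABZI for 30, 60 and 120 minutes, choosing about 80% of maximal response.

3. Fix in 4% paraformaldehyde for 15 minutes, permeabilise, stain and image four fields at 20x. Set up the analysis with us, measuring Golgi relative to cytoplasmic GFP per cell.

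4. Run stimulated and unstimulated controls on two days, aiming for a Z′ (control separation) of about 0.5 or better.

5. Screen 320 compounds per plate, leaving 64 control wells. Use an intermediate dilution, match DMSO at 0.1% and preincubate for an hour before diABZI.

6. Retest reproducible hits as dose responses, rejecting those that kill cells, scatter the Golgi or fluoresce. Confirm by phospho-STING blot.

Add agonist and fixative in the same order and at the same pace, because STING keeps moving and timing differences can resemble hits.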